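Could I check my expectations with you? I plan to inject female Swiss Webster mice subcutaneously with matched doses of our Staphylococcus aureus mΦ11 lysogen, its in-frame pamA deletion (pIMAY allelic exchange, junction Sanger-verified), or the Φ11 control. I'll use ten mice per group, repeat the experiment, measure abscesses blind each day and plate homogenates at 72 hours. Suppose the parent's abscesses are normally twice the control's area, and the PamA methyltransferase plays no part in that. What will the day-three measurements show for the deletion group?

If PamA contributes nothing to the larger abscesses, then whatever does cause them is still present in your deletion strain. It keeps the rest of mΦ11 in the same host background, so it should behave like its parent.

The thing I'd pause over is whether making the mutant could have changed something else. An in-frame deletion with a verified junction is unlikely to disturb the neighbouring genes. Sanger sequencing says nothing about the rest of the chromosome, though, and S. aureus can acquire agr or sae mutations during passage, which would shrink skin lesions. For that to matter, your particular clone would have to have picked up a damaging change in one of a fairly small number of relevant genes. That happens occasionally, but most clones come through allelic exchange intact, and nothing you describe suggests yours is an exception. I wouldn't build it into the prediction.

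Abscess areas scatter considerably between mice, especially outbred ones, so expect some individual overlap between groups. Still, ten mice per group, matched doses, blind measurement and a repeat should resolve a twofold difference. The bacterial counts should also track the parent's, although they needn't be twice the control's, since lesion area reflects inflammation and tissue damage as well as bacterial load.

On day three, the deletion group's abscesses should be about twice the area of the Φ11 control's and indistinguishable from the mΦ11 parent's.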